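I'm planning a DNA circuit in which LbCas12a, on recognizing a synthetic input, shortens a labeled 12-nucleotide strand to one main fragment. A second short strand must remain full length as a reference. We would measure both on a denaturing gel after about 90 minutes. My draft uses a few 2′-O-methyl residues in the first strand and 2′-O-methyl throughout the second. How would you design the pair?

Use locked nucleic acid (LNA) for both, in different amounts. Even complete 2′-O-methyl or phosphorothioate coverage leaves short strands cleavable by activated LbCas12a, so your reference would erode.

1. Make the reference LNA at every position, which protects fully.
2. Give the other strand three LNAs, and order several placements. Shifting one LNA by one position can change the product by a nucleotide.
3. Run a gel time course for each, sizing against an LNA-containing ladder. A good placement can put roughly nine-tenths of the products at one size after one to two hours, with longer fragments earlier. Reject placements that give scattered fragments and a fading main product.
4. Since outcomes with these chemistries vary among laboratories, test the reference alongside plain DNA, with and without input, for three hours. Its band should persist unchanged while the DNA is degraded when input is present.

Build the circuit with the verified all-LNA reference and whichever three-LNA placement gives the cleanest lasting band around 90 minutes.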